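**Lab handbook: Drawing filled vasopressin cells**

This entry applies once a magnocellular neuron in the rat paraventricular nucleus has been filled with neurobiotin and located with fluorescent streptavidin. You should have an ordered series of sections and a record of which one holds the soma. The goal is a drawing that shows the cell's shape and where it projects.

1. Image vasopressin and vesicular glutamate transporter 2 (vGluT2) first, because diaminobenzidine obscures fluorescence.
2. Since streptavidin occupies the tracer, apply biotinylated peroxidase (1:100) overnight, then avidin-biotin complex for one hour, before developing.
3. **Trace every process from the soma and proximal dendrites to its end at 100× before naming it.** Several may be axon-like, so stopping at one turns the others into false dendrites.
4. Separate main axons, which arc past the fornix toward the median eminence, from their collaterals and from independent axon-like processes. The last need vGluT2, a long course at constant diameter, or extensive thin, beaded branching. Leave short beaded dendritic twigs unclassified, since beads alone are inconclusive.
5. Search central targets and beyond myelinated tracts, because lost label can resume. Mark such connections as inferred.
6. Verify origins through focus, since a touching neuron's process can take up tracer.
7. Tabulate origins and branch points by class, with and without ambiguous processes. Incomplete filling makes these minimums.

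Support for multiple axons is limited and mainly light-microscopic, so check each cell individually.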